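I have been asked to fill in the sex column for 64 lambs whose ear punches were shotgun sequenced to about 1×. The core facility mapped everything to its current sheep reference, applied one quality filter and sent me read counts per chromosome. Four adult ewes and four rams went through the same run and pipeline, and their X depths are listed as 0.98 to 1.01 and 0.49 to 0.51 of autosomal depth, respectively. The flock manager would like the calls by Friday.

I need Rx, the ratio of X to autosomal coverage, and a pair of cutoffs. Can I use the conventional ones? They fail when the reference and processing pull X coverage systematically below theory. That happens with sheep on Oar_v4.0, where ewes sit around three quarters and miss the female threshold, so the cutoffs have to come from the observed clusters.

Here the known ewes are already at 1.0 and the rams at 0.5, and they were processed exactly as the lambs were. This pipeline has no shift to correct, so I will use the usual rule.

For each lamb, I will divide mapped reads by length for every chromosome, then divide the X value by each of the 26 autosomal values. The mean of those ratios is Rx, and their standard deviation divided by √26 is its standard error (SE). I will enter XX where Rx − 1.96 × SE exceeds 0.80 and XY where Rx + 1.96 × SE is below 0.60. Any lamb meeting neither condition goes down as undetermined.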